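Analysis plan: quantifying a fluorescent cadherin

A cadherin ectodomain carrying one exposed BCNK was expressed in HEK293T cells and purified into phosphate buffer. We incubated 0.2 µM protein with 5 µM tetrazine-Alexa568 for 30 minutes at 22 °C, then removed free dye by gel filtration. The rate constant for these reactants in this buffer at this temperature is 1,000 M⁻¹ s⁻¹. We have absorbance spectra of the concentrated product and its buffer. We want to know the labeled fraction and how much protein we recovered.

**Choice of model.** Solution kinetics can greatly overestimate BCNK labeling on the surface of living cells. There, a brief burst gives way to a slow rise, and tolerated conditions may label only about a fifth of an exposed site. Experience varies among laboratories, so anyone counting proteins on cells should check the yield against a brightness-calibrated reference. Our protein, however, was purified before it met the dye. The reaction took place in solution, under the conditions to which the rate constant applies, and we will use the ordinary calculation.

**Steps**

1. We will confirm that the dye concentration can be treated as constant. Dye was in 25-fold excess, so complete reaction would consume only 4% of it.
2. We will calculate the labeled fraction as f = 1 − exp(−k[dye]t). The exponent has magnitude 1,000 × 0.000005 × 1,800 = 9, which puts f above 99.9% for intact BCNK sites.
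3. We will assess sensitivity to the rate constant. Halving k still gives about 99%, so modest uncertainty in it does not affect the answer.
4. We will subtract the buffer spectrum and read the absorbance A at the dye's peak, confirming that it lies within the instrument's reliable range.
5. We will calculate bound dye concentration as c = A / (εl), where ε is the dye's molar absorption coefficient and l is the path length.
6. With one site per molecule, we will take protein concentration as c / f and multiply it by the final volume to obtain the amount recovered.

**Reporting.** We will describe labeling as essentially complete by calculation and state the rate constant, concentrations, time and temperature. Uncertainty in recovery will be propagated from absorbance, ε and volume. No correction derived from live-cell labeling will be applied.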